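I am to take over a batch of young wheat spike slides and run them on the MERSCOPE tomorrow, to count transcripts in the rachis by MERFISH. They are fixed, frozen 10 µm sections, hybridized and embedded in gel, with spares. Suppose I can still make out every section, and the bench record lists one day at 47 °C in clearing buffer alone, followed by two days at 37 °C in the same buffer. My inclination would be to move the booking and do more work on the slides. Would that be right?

The outlines alone would not justify moving it. Young wheat inflorescence sections of this kind remain visible after a complete clearing routine and still deliver good MERFISH data, so people who wait for them to vanish end up delaying usable slides.

But that applies to sections that have been digested. This record has buffer alone at 47 °C, and that is the only step in which proteinase K is supposed to be present. The days at 37 °C are enzyme-free by design. These slides have therefore had no protease digestion during clearing, and it is needed to remove proteins that contribute background. The ordinary response to a missed step is the right one: I should postpone and carry it out.

My order of work will be as follows.

1. I will release tomorrow's slot and note the omission in the batch record.
2. I will make up clearing buffer with proteinase K according to the manufacturer's protocol, write down the addition as I make it, and digest the slides for one day at 47 °C.
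3. I will transfer them to enzyme-free clearing buffer at 37 °C for one to four days, to suit the new booking.
4. That morning I will examine autofluorescence in the DAPI channel and, if it is high, photobleach for 3 hours.
5. I will apply DAPI and PolyT and check for stained nuclei.
6. I will image the spares too and choose sections from the results, as replicates vary in how many transcripts they capture.

I expect to see the spikes even after proper digestion, and that will be no reason for a second delay. What I need in the record is a completed enzyme step followed by the time in buffer. I will start the digestion today and rebook the instrument for two to five days from now.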